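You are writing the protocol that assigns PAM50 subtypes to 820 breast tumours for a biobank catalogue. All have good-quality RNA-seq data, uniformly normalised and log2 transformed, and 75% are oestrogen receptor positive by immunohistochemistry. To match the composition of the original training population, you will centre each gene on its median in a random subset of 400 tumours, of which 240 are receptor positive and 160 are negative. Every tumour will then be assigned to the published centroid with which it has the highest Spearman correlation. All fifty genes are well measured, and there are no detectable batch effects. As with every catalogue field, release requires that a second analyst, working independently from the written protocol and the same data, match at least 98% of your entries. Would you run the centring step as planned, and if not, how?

A 98% match allows the second analyst to disagree with me on at most 16 of the 820 tumours. We will start from the same normalised values, with all fifty genes well measured and no detectable batch effects, so the input gives us nothing to disagree about. The published centroids are fixed, and Spearman correlation returns the same answer from the same numbers.

The rebalancing is also sensible. Centring on a cohort that is 75% receptor positive would pull the medians towards luminal expression and make luminal tumours look less luminal. With 615 positive and 205 negative tumours available, there are enough to supply the planned subset.

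But which 400 would the second analyst use? The protocol only says to draw them at random. On average, our draws would share about 94 of the 240 positives and 125 of the 160 negatives. For a roughly normal gene, our medians would differ by something like 0.06 standard deviations. Each gene gets its own small shift, which can reorder the centred values within a tumour and so alter its correlation with every centroid.

A clearly basal-like tumour will keep its label. Luminal A and luminal B, however, lie along a continuum, and many tumours sit close to that boundary or the one with normal-like. Just seventeen changed calls would block release, even though we had both obeyed the protocol perfectly. I cannot tell without the data whether that would happen, but it is plausible enough that I would not leave it to chance. Recording a seed would help only if we also shared the software and row order.

I would keep the 60:40 balance and change how the subset is specified. I would draw it once, before seeing any subtype calls, and write the 400 sample identifiers into the protocol as the required centring set. Borderline tumours will remain biologically ambiguous, but both analysts will calculate the same medians, and I am confident that their entries will then match.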